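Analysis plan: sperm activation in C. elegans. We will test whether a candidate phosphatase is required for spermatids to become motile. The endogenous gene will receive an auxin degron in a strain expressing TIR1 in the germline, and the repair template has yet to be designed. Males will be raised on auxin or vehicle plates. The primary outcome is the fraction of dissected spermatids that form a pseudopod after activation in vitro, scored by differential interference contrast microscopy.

The tag will comprise only a linker, minimal degron and HA. We will omit GFP because a weakened fusion could depress activation in vehicle controls and erase the auxin difference despite successful depletion. Edited animals will therefore be identified by PCR, and depletion checked by HA immunoblot.

Tagged and parental males will undergo this same assay, with and without auxin, in three biological replicates. We will interpret 1 − (tagged auxin/tagged vehicle) only if tagged controls match the parent and auxin leaves the parent unaffected. A low baseline will prompt relocating the tag.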